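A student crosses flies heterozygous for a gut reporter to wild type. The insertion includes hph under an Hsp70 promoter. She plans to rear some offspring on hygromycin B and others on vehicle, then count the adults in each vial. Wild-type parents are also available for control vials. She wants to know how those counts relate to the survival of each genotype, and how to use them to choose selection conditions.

Half the eggs are carriers, so the drug-to-vehicle ratio is R = (c + n)/2, where c and n are carrier and non-carrier survival. Dose lowers both, whereas inducing hph protects only carriers. If basal expression is inadequate, reaching n = 0 also collapses c, so titration alone fails. Therefore repeat each dose with 37°C shocks lasting 30 minutes on days 1, 3, 5 and 7, using equally heated vehicle vials. Choose the lowest dose where wild-type controls give n = 0 and c = 2R approaches one. Basal protection varies with marker and site, so measure it for each line.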